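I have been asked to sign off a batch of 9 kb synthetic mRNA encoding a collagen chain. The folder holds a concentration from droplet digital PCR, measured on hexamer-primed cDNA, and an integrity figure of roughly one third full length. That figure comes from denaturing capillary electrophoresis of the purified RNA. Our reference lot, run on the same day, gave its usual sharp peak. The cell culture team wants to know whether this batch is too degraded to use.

A low figure on a long RNA, with hexamers in the paperwork, makes me check where the number came from. Had it come from counting droplets containing both ends, I would distrust it. Hexamers split an intact RNA among separate cDNAs, and one-step reactions can miss an end too. I would then try one-step with Poisson-corrected linkage, testing it on RNA of known integrity because it does not work equally well in every lab.

But this number came from sizing the RNA itself. No reverse transcriptase touched that aliquot, so the short material cannot be incomplete cDNA. The droplets supplied only a concentration.

I will therefore read the trace as usual. I will check the ladder, baseline and loading, confirm that the main peak has the expected size, and divide its area by the total sample RNA area, leaving out the marker. The sharp reference peak argues against damage during the run. If I also get about a third, and that is below our specification, I will reject the batch.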